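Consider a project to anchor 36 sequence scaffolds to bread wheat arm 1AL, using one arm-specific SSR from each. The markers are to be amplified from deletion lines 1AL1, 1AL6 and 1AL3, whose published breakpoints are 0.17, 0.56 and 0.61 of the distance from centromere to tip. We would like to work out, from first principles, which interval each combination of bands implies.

Let x be a marker's position and b a line's breakpoint. If the line has lost everything beyond b, a band implies x < b, and a blank from good DNA implies x > b.

This model makes a testable prediction. Because 0.17 < 0.56 < 0.61, any marker missing from 1AL3 must also be missing from 1AL6 and 1AL1. Check that nesting in your stocks with about 10 linkage-mapped markers, mostly distal, using euploid, 1AL-lacking and DNA quality controls.

Line 1AL6 violates the prediction, because it amplifies some markers that 1AL3 lacks. The model would then require both x < 0.56 and x > 0.61, which is impossible. Those markers belong to the distal bin, so a 1AL6 band cannot set an upper limit on x. Relocated sequence or a smaller deletion than listed could account for this, but neither has been demonstrated.

The remaining two lines supply the limits. Bands in both give x < 0.17. A band only in 1AL3 gives 0.17 < x < 0.61. Two blanks give x > 0.61. Anchor the scaffolds with these three rules.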